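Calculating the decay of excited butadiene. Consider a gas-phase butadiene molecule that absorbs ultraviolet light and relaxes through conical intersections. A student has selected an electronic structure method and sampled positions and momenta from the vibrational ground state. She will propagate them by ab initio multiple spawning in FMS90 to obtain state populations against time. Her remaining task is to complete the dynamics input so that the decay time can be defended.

Population can pass to another state only if basis functions are there to receive it. Their admission depends on the overlap threshold, omax, through two inequalities:

|S(parent, child)| > omax at the spawning point.

|S(child, existing)| < omax after back-propagation to the start of spawning mode.

The first ensures that a child resembles its parent, and the second prevents redundancy. Someone aware only of the second would expect a larger omax to give a better basis. In fact, the first rejects useful children near 0.9, just as the second does near 0.1. Either extreme can prolong the calculated lifetime without spoiling norm or energy conservation. The student should therefore proceed as follows.

1. Select a production omax from 0.4 to 0.6, such as 0.5.
2. Run a few pilots with a low coupling threshold, csthresh, and plot the nonadiabatic coupling magnitude against time. Choose a threshold that is crossed as each peak starts. This deserves care, because csthresh can affect populations more than omax does. It also converges as it is reduced.
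3. Set poptospawn, the population a parent needs in order to spawn, to at most 0.01. Above about 0.1, population may become trapped.
4. Retain the standard optimized Gaussian widths. Leave the time step, regularization threshold and overlap screening threshold near their defaults, where they have little influence.
5. Propagate the same initial conditions with omax at 0.4 and 0.6. If the populations change, count the accepted children and assign each rejection to its inequality. With access to the source, vary the two criteria independently.
6. Report the production result. Slower decay at an extreme omax is probably artificial and should not define an error bar.
7. Where affordable, compare with exact quantum dynamics, for instance on a reduced model, since a stable answer may still be inaccurate.

The suggested interval is a rule of thumb with a small evidence base. It need not carry over to programs that give each inequality its own threshold.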